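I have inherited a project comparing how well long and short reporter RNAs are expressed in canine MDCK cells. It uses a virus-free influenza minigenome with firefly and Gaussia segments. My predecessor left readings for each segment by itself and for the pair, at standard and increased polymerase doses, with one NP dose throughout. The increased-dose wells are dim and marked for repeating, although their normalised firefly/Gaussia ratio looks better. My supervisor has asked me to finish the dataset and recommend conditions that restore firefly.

These readings arise from templates that share polymerase and also need NP. Raising polymerase alone may leave NP inadequate, hurting the long template most. That mechanism is unproven, and I cannot assume it holds in MDCK cells, but the dim wells could be real.

Before repeating anything, I will examine parallel baseline wells and replicate agreement. Gaussia cannot vouch for transfection because it responds to the treatment too, so future plates will include a control independent of viral polymerase.

The ratio is R = (F together / G together) / (F alone / G alone), with F for firefly and G for Gaussia. A fall in solo firefly can raise it without restoring anything. I will divide each of the four readings by its standard-dose counterpart, and distrust R wherever firefly nears background.

The missing conditions are extra NP and, most importantly, all four support plasmids increased proportionally. I will run them beside the original two, with single and paired reporters and constant total DNA. My recommendation will depend on raw firefly rising in paired wells.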